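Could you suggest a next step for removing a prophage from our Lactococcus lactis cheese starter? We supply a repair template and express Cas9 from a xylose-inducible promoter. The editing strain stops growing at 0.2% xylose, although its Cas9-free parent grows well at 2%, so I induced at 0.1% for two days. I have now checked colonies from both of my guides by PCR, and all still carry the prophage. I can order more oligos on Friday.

Most people would order new guides, but yours may just need more Cas9. Growth arrest at 0.2% reflects continuous expression, and cells can survive several times that dose briefly. Grow the strain uninduced, wash it, and give it 1% xylose for about one generation. Then plate without xylose so that survivors recover. Include uninduced and 0.1% controls, and record survival and PCR-confirmed deletions, since the benefit is unproven in your strain. Guides that yield nothing under long, mild induction may work after this pulse, so try it before replacing them.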